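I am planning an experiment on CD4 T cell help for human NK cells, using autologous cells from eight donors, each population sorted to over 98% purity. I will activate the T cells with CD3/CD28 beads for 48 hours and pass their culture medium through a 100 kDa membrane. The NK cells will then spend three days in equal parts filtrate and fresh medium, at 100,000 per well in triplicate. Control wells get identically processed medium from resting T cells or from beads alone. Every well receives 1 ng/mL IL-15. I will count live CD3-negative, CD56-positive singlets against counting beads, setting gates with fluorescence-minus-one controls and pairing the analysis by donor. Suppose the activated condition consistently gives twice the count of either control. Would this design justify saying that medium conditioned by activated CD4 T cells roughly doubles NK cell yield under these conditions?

Carryover is the first thing that could inflate your counts, since activated T cells or stray beads would keep acting in the NK wells. Neither can cross an intact 100 kDa membrane. Any antibody shed from the beads should be largely retained too, and the beads-only medium controls for whatever else they release. The few T cells remaining after the NK sort are excluded by your CD3 gate, and would receive no bead stimulation.

The membrane does let through small cytokines such as IL-2, a likely contributor to the effect. It also holds back most vesicles and large complexes, so you are testing the filtered fraction of the medium. That could make you miss additional activity, but it would not manufacture an increase over identically processed controls. Activated T cells consume nutrients and release lactate, yet half of each well is fresh medium, and depletion would tend to work against the result you describe.

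The readout also suits the claim. Counting beads give absolute numbers, so a change in proportions cannot masquerade as a gain in cells. Stimulation can brighten CD56, but with populations already over 98% pure there is little room for cells crossing that gate to produce a doubling. IL-15 is present everywhere, and any cooperation with it is part of your stated conditions. Pairing across eight donors puts the replication at the right level, with triplicates serving to steady each donor's value.

Twice as many cells could reflect more division, less death or both, and the experiment will not identify the responsible molecule. Your wording promises neither a mechanism nor a molecule, though, and yield is exactly what you measure. Adding blocking antibodies or division tracking would spend donor cells on a different question. So yes, I am confident that the result would justify your statement, and I would run the experiment as designed, reporting the paired fold change with its confidence interval and describing the filtration and IL-15 among the conditions.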